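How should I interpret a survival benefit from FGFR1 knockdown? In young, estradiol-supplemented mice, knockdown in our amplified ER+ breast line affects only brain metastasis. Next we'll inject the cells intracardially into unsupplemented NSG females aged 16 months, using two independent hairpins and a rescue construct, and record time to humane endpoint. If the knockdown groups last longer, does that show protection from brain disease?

People will ask about off-target effects, but your two hairpins and rescue should answer them.

The weaker link is reading a whole-animal outcome through a map of dependencies drawn in a different host. What cells require, and in which organs, can shift with the animal carrying them. Your "brain only" label comes from young, supplemented mice. If the old controls reach endpoint because of tumors elsewhere, you would credit the brain with a benefit earned in the body.

That is a real prospect, because aged mice can grow ER+ metastases at both sites without estradiol, even when ovariectomized. Why they do is unresolved. FGFR1 knockdown can also reduce or delay extracranial disease in these hosts, so longer survival won't locate its action. Plan for systemic disease in most controls, with humane endpoints to match. Follow head and body by separate imaging, record why each mouse leaves the study, and inspect its organs. Base any brain claim on blinded counts of parenchymal lesions in spaced sections.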